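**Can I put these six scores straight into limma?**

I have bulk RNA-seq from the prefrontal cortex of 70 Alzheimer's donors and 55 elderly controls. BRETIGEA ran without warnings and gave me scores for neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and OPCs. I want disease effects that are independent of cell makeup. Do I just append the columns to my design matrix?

You would be claiming to control for oligodendrocyte progenitors with a score that probably doesn't track them. BRETIGEA returns numbers regardless, but in aged cortex its OPC markers intercorrelate at around 0.1, against 0.4–0.8 for other types. Use the other five by default.

To confirm, calculate the median pairwise Pearson correlation among each type's top 100 markers. Then re-estimate 100 times from 50 random markers out of the top 500 (25 of 250 for OPCs), and correlate the runs. Drop any type whose markers disagree and whose estimates are unstable.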